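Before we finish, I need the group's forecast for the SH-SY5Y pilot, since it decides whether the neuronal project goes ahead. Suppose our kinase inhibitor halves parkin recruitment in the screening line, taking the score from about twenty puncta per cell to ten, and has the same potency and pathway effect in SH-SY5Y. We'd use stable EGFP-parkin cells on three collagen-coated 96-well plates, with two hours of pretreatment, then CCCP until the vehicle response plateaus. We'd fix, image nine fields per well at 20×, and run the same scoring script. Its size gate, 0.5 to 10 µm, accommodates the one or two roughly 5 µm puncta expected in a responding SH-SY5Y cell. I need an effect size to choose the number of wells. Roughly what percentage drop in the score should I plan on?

We would get 50% if puncta count tracked the amount of recruited parkin in both lines, so let's see whether it can. In the screening line, parkin is spread over about twenty objects, and weaker recruitment can push many of them below detection. In a responding SH-SY5Y cell, we expect one or two objects about 5 µm across. Those are much larger than a fragmented mitochondrion, so they are most likely clusters of many mitochondria gathered near the nucleus.

Now we give that cell the inhibitor. CCCP still depolarizes its mitochondria, they collect half as much parkin, and they probably still gather in the same place. The cluster becomes dimmer or smaller, but the script still counts it once. Even halving its area only takes a 5 µm object to about 3.5 µm, comfortably inside the gate. Waiting for the vehicle response to plateau may also give treated cells time to catch up.

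Could the count fall anyway? It would if half the cells failed to respond altogether, or if the clusters sat just above the intensity threshold. But equal pathway effect does not imply an all-or-none response, and large accumulations of EGFP-parkin are usually bright. Weaker recruitment could even leave a cluster in several pieces and raise the count. Potency is equal by assumption, and collagen coating and 20× imaging pose no obvious problem for objects this large. More wells would tighten the estimate without making the count sensitive to brightness.

We should plan on roughly a 0% drop in this score, even with the inhibitor working fully as supposed. I am fairly confident that any drop will be far short of 50%, though less sure of its exact size. We should therefore base the project decision on the fraction of each cell's EGFP-parkin fluorescence that lies in puncta, using the first plate to estimate its effect size and variance and then choosing the well number for the other two.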